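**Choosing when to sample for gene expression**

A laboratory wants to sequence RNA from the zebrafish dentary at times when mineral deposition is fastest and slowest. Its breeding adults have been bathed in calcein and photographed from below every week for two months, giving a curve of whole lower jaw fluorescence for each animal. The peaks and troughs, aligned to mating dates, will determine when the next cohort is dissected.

First establish that the curves describe bone. Calcein also enters the dead, keratinized caps of breeding tubercles in the jaw skin. Shedding, common after spawning, removes that signal within a day, and staining returns after 7–14 days. The proposed dissections could therefore follow skin turnover.

Redraw each outline to omit every position occupied by tubercles in any week, stained or unstained, along with their surrounding glow. If the photographs cannot show those positions, collect confocal stacks and mask the epidermis before projecting. Choose sampling dates only from peaks and troughs that survive.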